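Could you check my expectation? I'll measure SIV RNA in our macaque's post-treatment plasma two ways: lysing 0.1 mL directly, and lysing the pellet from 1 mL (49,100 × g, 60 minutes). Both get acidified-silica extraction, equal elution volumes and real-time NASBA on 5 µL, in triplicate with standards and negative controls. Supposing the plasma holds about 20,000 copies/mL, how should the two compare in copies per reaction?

Let me start with what goes into each extraction. At 20,000 copies/mL, 0.1 mL contains 2,000 copies and 1 mL contains 20,000. The elution volumes match and you take 5 µL of each, so the tenfold difference carries through if recovery is similar.

That depends mainly on whether the spin brings the virus down. SIV particles sediment at several hundred Svedbergs, and an hour at 49,100 × g is ample to pellet them through the short column of a 1 mL sample, even allowing for plasma's viscosity. Plasma viral RNA is overwhelmingly inside virions, so little should remain in the supernatant. You might lose a little of the nearly invisible pellet when aspirating, but with ordinary care that would only trim the ratio. Nor should the larger volume bring ten times the inhibitors, because most soluble plasma components are discarded before the silica step.

Next I'd check that both inputs are measurable. Taking a 50 µL eluate as an example, each reaction receives a tenth of the extract, or at most about 200 copies for direct lysis and 2,000 for the pellet. With reasonable recovery, both should be within reach of real-time NASBA, although the lower input will be somewhat noisier.

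So expect roughly ten times as many copies per reaction from the pellet, about one log higher, with both methods giving similar copies/mL once you correct for starting volume.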